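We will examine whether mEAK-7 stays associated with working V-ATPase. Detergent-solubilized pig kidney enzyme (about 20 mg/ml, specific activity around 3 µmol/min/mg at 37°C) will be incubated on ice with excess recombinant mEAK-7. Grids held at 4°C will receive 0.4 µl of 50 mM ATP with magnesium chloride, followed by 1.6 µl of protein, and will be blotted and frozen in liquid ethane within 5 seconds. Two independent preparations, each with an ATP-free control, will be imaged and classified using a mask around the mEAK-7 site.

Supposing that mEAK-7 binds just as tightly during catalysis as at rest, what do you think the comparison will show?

Let's imagine we see equal occupancy, the controls look fine, and yet the pumps weren't working when frozen. Our ATP-free grids couldn't reveal that, so how might it happen?

First, we might run out of ATP. Mixing gives us 10 mM ATP and about 16 mg/ml enzyme, which consumes roughly 0.8 mM per second at 37°C. Five seconds uses only 4 mM even at that temperature. At 4°C, with roughly tenfold or greater slowing, we lose about 0.4 mM or less. Exhaustion would need around 25 times that rate, and ADP stays a small fraction of the nucleotide.

Could the cold instead prevent cycling? For a complex of roughly 1 MDa, our activity corresponds to about 50 ATP per second when warm, and perhaps 2 to 5 when cold. At three ATP per revolution, we still expect several turns before freezing. We would need nearly a hundredfold slowing to fall below one turn.

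So, if affinity is unchanged, we should see mEAK-7 density at the same site in a similar fraction of particles with and without ATP, in both preparations. Rotational state populations may shift, so we should compare occupancy summed across states. We can reasonably read that result as continued association during turnover.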